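Can a rinse erase a genetic difference? Immortalised APOE3 astrocytes normally give smaller calcium peaks than APOE4 cells. Minutes in serum-free saline raise them to the APOE4 level, probably because lipoproteins are lost. Preparation can change living cells enough to make unlike samples look alike.

**Exercise**

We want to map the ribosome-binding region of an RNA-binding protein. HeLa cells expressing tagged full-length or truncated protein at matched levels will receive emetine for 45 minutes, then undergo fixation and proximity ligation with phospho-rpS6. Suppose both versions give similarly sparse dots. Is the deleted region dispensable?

**Solution**

Both samples are treated while alive, and a cellular response can flatten a contrast even when handling is identical. Emetine stands where the saline did, although here the higher signal would fall. A necessary region could look dispensable, so the result is inconclusive.

An irreversible elongation block does not guarantee that regulators stay on ribosomes. Emetine can reduce their dots, as can cycloheximide at 200 µg/ml for an hour. Both induce phosphorylation of eIF2α, a sign of initiation arrest, and probably disturb the association.

Repeat with cycloheximide at 100 µg/ml for 15 minutes at 37 °C, fixing promptly. Include vehicle arms and a tag-only background control. Compare the constructs once their treated signals match vehicle and a blot shows baseline eIF2α phosphorylation.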